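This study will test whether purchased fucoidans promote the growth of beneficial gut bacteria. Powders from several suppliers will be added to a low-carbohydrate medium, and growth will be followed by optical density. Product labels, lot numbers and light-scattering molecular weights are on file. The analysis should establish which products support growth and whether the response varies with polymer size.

Confirm fucose and sulfate in every lot, as received, before inoculating anything. A plausible size does not establish identity, and a powder dominated by mannitol or glucose could feed bacteria and imitate a prebiotic effect.

Infrared spectra will be inspected for sulfate at 1210–1260 cm⁻¹. Absorption at 1000–1100 cm⁻¹ will not count as confirmation, because mannitol also produces it.

For sugar analysis, 10 mg will be hydrolyzed in 2 M trifluoroacetic acid at 120 °C for two hours, dried, redissolved and filtered. Anion-exchange chromatography with pulsed amperometric detection will use fucose, glucose, mannitol and uronic acid standards, with an unhydrolyzed aliquot revealing free sugars. Amounts will be expressed per gram of powder.

Combustion analysis will give sulfates per sugar as 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate.

Lots will enter the size analysis only when all three tests support a fucose-rich, sulfated material. Those lacking fucose or sulfate will be replaced, and those dominated by other components will be reported as mixtures.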